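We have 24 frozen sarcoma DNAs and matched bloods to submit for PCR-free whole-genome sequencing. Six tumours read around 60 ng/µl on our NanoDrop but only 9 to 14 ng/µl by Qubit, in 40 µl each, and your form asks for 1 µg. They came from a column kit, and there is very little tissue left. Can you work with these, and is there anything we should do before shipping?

Yes, these should be workable. Going by Qubit, you have about 360 to 560 ng per tumour. That is below the 1 µg on the form, but enough for a lower-input PCR-free preparation, which typically needs 100 to 300 ng of intact DNA. I wouldn't use up any more tissue yet.

The likeliest reason for the gap is RNA, which column kits carry through if there is no RNase step. NanoDrop counts it, whereas the Qubit dsDNA assay largely ignores it. Degraded or single-stranded DNA and buffer carryover are less likely.

Before shipping, I would do the following:

- Look at your existing NanoDrop readings. A 260/280 of 2.0 or above suggests RNA, while a 260/230 well below 1.8 suggests salts or other contaminants.
- Repeat the Qubit on 1 µl with the dsDNA HS assay and fresh standards, including a sample that read normally as a control.
- If you have a TapeStation, run 1 µl on a genomic tape. A DIN of about 7 or higher is reassuring. Otherwise, leave this for our incoming QC.
- Don't repurify or concentrate them, as another column could lose DNA you can't spare. Any RNase treatment or bead cleanup is best done here, only if needed.
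- Send the whole remaining volume on dry ice in well-sealed low-bind tubes, with the matched bloods clearly paired.

On the form, give the Qubit concentrations, volumes and elution buffer, since EDTA can affect enzymatic library preparation. Mark the six as low input and irreplaceable, and ask us to confirm the protocol before starting, because there may be enough for only one attempt. Ideally, all 24 pairs should use that same protocol so that they stay comparable.

If any fall short at QC, a library made with a few PCR cycles is a good fallback. It costs some indel accuracy and evenness of coverage, but works well for substitutions and copy number.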